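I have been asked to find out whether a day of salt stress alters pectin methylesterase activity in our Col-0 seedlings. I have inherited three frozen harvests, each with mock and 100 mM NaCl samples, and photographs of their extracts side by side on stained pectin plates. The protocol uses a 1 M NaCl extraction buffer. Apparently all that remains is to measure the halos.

Those photographs only tell me about extractable activity. Salt seems to stimulate existing enzyme without adding more, and this buffer salted the controls too, so matching halos would settle little. I will re-extract with 500 mM KCl and divide each extract between gels with and without 100 mM added NaCl, matching protein and buffer volume and including boiled blanks. Bigger halos on salted gels would show direct stimulation. I still need evidence from the seedlings themselves, so I will dot-blot their wall pectin with 2F4 and look for more de-esterification after treatment.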